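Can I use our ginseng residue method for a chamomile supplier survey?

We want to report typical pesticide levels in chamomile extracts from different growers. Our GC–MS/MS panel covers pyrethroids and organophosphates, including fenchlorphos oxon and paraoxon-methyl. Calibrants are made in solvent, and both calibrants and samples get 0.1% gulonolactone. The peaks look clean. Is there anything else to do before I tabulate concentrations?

The usual practice is to trust gulonolactone to equalize responses, but together with herbal matrix it may suppress those two oxons, even as it improves deltamethrin. You could report half of what is there. This is not established for chamomile, so check before applying any factor. Spike cleaned extract, subtract its unspiked response, and divide by the response of an equivalent solvent standard. Do this in triplicate, with and without gulonolactone. If the ratio drops only with protectant, inject those analytes without it, confirming 70–120% recovery with an independent pre-extraction spike.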